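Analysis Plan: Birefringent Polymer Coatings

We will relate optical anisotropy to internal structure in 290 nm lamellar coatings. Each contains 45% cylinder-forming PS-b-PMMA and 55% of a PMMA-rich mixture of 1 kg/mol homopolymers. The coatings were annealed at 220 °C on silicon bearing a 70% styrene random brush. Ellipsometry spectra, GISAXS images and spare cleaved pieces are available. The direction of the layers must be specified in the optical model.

Our starting model will use predominantly vertical lamellae throughout the coating. Neat-copolymer rules predict horizontal layers on this brush, but very short homopolymers probably concentrate at the substrate, favoring the orientation that admits both species. Any coating that proves cylindrical will initially be modeled as horizontal.

We will accept vertical lamellae when GISAXS shows in-plane peaks in integer ratios without a ring and cross sections show continuity to the silicon. Both checks are required because supporting evidence is limited and horizontal layers can scatter behind the beamstop. Mixed coatings will be fitted separately.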